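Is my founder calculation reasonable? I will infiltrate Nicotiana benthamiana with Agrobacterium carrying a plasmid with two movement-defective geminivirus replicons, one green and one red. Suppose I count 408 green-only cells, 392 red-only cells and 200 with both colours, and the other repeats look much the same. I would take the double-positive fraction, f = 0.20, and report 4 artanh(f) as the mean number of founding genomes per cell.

Yes, that calculation is fine for those counts.

Your formula assumes that each founder is equally likely to be green or red. It runs into trouble when one colour supplies most of the founders, as can happen with two plant DNA virus replicons delivered on one plasmid. Double-positive cells then become rarer, and the formula returns too small a number. The warning sign is that one single-colour class clearly outnumbers the other.

Your single-colour classes are 408 and 392, well within counting noise of each other, and your repeats agree. The shares are therefore close to equal, and the usual formula applies: 4 artanh(0.20) = 0.81.

Estimating each colour separately would change nothing here. Green gives ln(1 + 200/392) = 0.41 and red gives ln(1 + 200/408) = 0.40, which add to the same 0.81. Either calculation assumes independent Poisson founders and no spread between cells. The mean includes cells that received no founder, which is why it can be below one.

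Go ahead and report about 0.8 founders per cell, with the variation between repeats.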